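In at least one human pluripotent stem cell line, spheroids differentiated in fibrin form vascular networks with or without added VEGF and FGF2. The factors increase early outward sprouting, while unsupplemented (basal) networks start mainly inside the spheroids. By two weeks, vessel measurements are similar, with slightly more area in basal medium. Yet the same compound, given before vessels form, can act very differently in the two media. With the factors, the Notch inhibitor DAPT leaves rounded endothelial cells and no evident vessels. Without them, it leaves thinner, shorter vessels covering a similar area.

It is tempting to drop factors the controls don't need, but either medium alone hides effects. Basal medium understates DAPT and misses the endothelial sheets that 100 µM 8Br-cAMP produces with supplements. Supplemented medium understates vessel loss with 250 nM LDN-193189. One unproven possibility is that sprouting needs Notch more than assembly within spheroids does. DAPT could instead interact with strong growth factor signaling however vessels form, so don't call a supplement-only hit angiogenesis-specific.

By default, screen in both media. This workable recipe doubles the cultures and is not known to beat one titrated growth factor dose.

1. Give 6 µM CHIR99021 on days 0–2, then replace the medium completely. Protect the fibrin with 5 µg/ml aprotinin, except on days 2–4.
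2. On days 2–12, apply each compound in serum-free LaSR medium both with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshing every three days. Include vehicle controls for each medium.
3. Image on day 6 and days 12–14. Measure final vessel area, branch count, branch length and diameter. Score sheets and rounded cells separately, since vessel measurements can miss them.
4. Before cutting back to one medium, run 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several of your own compounds in both, with at least three gels per condition. Compare each with its own medium's vehicle controls, which must form networks. If any effect differs between media across two differentiations, keep both. If clear effects occur and all match, one medium is a reasonable economy for similar compounds.

Medium matters little for some compounds: 2 µM purmorphamine and continued CHIR99021 each block vessels almost or entirely in both. Independence from added VEGF does not extend to 2D differentiation in LaSR, although it reportedly holds for 2D progenitors in StemPro. With another line or matrix, first confirm that basal controls form networks, and if they fail, try the lowest supplementation that supports networks as your second condition. Keep both conditions unless your own compound comparison supports dropping one.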